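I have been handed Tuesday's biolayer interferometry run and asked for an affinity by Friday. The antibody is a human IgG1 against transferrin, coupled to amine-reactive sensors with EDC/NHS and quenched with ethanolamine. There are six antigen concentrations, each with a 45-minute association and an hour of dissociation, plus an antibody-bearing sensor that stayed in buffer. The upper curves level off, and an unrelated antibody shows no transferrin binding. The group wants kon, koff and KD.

I should subtract the buffer sensor and fit the series as usual.

The long associations did give me pause. When protein A or an Fc receptor holds the antibody, binding antigen can make some antibodies let go sooner. A sensor in buffer misses that extra loss, so a level trace can mean that antigen is arriving while whole complexes depart. On those surfaces I would want a prolonged dip at the top concentration, or a covalent comparison, before believing the plateau.

But these sensors were prepared with EDC/NHS. The antibody is already attached through amide bonds, and there is no capture interaction for transferrin to weaken. The buffer sensor is a reasonable measure of drift, and I need neither an extra run nor a loss term.

So I will subtract it, align the baselines, and fit all six curves globally to a 1:1 model, with kobs = kon·C + koff at antigen concentration C. After checking the residuals and confirming that there is enough decay to define koff, I will report both rates and KD = koff/kon.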